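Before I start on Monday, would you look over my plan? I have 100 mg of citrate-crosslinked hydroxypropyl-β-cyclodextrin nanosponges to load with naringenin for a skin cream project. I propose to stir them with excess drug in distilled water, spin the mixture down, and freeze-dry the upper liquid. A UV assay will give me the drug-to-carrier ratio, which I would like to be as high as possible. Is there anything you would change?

Yes, load from ethanol and collect the polymer on a filter. For naringenin in your citrate network, that raises loading about tenfold over freeze-drying the aqueous supernatant. Expect around 5 mg of drug on your 100 mg of carrier, where your present plan would give about a tenth of that ratio.

On Monday, make up 200 mg of naringenin in 20 mL of absolute ethanol, tip in the nanosponges, and leave them stirring in darkness. Filter after 48 hours, dry the cake for 72 hours at 25 °C, and use that powder for the cream.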